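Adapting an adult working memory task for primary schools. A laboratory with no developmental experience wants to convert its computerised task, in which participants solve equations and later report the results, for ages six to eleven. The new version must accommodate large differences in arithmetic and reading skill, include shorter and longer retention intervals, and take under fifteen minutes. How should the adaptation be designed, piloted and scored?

I would keep the solve-then-remember structure, using additions with single-digit answers, shown and spoken aloud. Children respond orally while a tester advances the screen.

- Set difficulty with a two-minute pretest, aiming for 90% correct. Use dot counting throughout if your youngest cannot add.
- Vary retention with a short or long last problem, and vary the first problem's length independently, giving four conditions. Children tend to recall answers to multi-step sums worse, so simply swapping a long problem between first and last gives easier answers the longer delay and can mask forgetting.
- After three practice trials, give one list per condition at lengths two, three and four, counterbalancing condition order.
- Pilot with about eight children each at six, eight and eleven, youngest first, checking for floors, ceilings and overruns. Confirm that long problems add several seconds.

Score the proportion recalled in position, crediting children's own wrong answers. Compare delays between answers matched on position and their own problem's length, and estimate the long-problem cost separately. Record solution times too, because slower children face longer delays.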